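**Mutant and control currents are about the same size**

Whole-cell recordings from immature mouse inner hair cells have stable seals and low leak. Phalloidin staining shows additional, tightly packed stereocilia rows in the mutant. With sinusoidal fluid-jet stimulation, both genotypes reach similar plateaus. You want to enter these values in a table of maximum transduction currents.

The additional rows are the warning sign. Such bundles can respond sluggishly to flow yet come apart under stronger drive, so both low and high settings can underestimate the maximum.

**Remedy:** Keep the sinusoid below the level that separates rows. Try five cycles at 50 Hz, a 100 ms push toward the tallest row, and five more identical cycles. Decide in pilots whether to maintain the push during the second burst, then treat both genotypes alike. Begin the push at roughly a quarter of peak drive and advance it carefully until the second response grows no further.

**Readout:** Report both mean peak-to-peak currents and their ratio, second over first. Values above one point to previously unrecruited current. Values near one with flattened peaks support saturation, and lower values suggest adaptation, rundown or injury. Tabulate the largest reproducible current, flagged as a lower bound if unsaturated.

**Checks:** These settings are unvalidated, so include sweeps without the push. Verify channel closure during any maintained offset, retest with a small stimulus, and reject data collected after splitting or persistent current loss.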